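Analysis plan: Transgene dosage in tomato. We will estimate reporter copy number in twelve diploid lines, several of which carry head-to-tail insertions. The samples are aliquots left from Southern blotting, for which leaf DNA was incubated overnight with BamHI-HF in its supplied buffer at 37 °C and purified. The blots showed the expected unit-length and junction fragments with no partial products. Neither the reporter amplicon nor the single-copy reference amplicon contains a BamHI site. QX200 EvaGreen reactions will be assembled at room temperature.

Droplet counts reflect independently moving DNA molecules, so copies joined on one molecule are counted together. This matters when intact arrays are added to the reaction and an enzyme is expected to separate them during setup. In EvaGreen Supermix, BamHI-HF may leave most DNA uncut at room temperature. Our aliquots, however, come from digests whose completion is shown by the blots. The copies are already separate, and we will use the ordinary workflow without added enzyme, a warm hold or further digestion tests.

1. We will measure each aliquot fluorometrically and choose an input that leaves plenty of negative droplets, including in lines with strong blot signals.
2. We will run reporter and reference assays in separate triplicate wells, using equal amounts from the same dilution. Wild-type DNA and no-template wells will reveal nonspecific signal and contamination.
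3. We will generate droplets directly after assembly, then cycle and read them under the established assay conditions.
4. We will accept wells with at least 10,000 droplets and distinct clusters, placing each assay's threshold between those clusters. Failed wells will be repeated.
5. We will calculate mean occupancy for each assay as λ = −ln(negative droplets / total droplets). This accounts for separate molecules that share a droplet by chance.
6. We will calculate reporter copies per diploid genome as 2 × λ(reporter) / λ(reference). If a line requires a more dilute input for the reporter assay, its reporter occupancy will first be multiplied by that extra dilution factor.
7. We will report each estimate with its 95% confidence interval and the spread among replicates. Where the interval includes more than one integer, we will give the range.

The resulting ratios will be read directly as transgene dosage. A low value that passes these routine checks will be accepted as a low copy number.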